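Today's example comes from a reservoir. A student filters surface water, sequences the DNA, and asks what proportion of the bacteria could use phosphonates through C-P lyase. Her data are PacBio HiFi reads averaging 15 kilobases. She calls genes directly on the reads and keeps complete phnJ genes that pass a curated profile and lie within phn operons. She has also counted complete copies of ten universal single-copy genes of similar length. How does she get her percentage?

She takes the ordinary ratio of her marker to the single-copy genes. Let's see why she is entitled to do so.

You would have reason to distrust a lone marker if the reads were around a hundred bases long. Each would show you a few dozen amino acids, and a piece that small can come from a protein with a different function, however carefully you chose the references. That is the likely reason phnJ can appear about ten times as abundant as a partner it cannot work without. In that setting, you count several required subunits and ask whether their amounts, lineages and trends match.

But look at what she counted. Her reads run to fifteen kilobases, and every accepted hit is a whole gene sitting among its partners on one molecule. A passing resemblance over a short stretch cannot get into that tally. She has no need for a separate survey of each subunit.

So, first, she divides her phnJ count by the length of the gene. Second, she divides by the mean number of copies per carrier genome, which she takes from reference genomes and which is usually close to one. Third, she divides each single-copy gene's count by its own length and averages those ten values. That average stands for all the cells. Fourth, she divides the phnJ value by that average and multiplies by a hundred.

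Does she lose genes that run off the end of a read? A few, yes, but her genes are similar in length, so the loss is about equal above and below the line.

Finally, she attaches an uncertainty, using the counting error on phnJ and the scatter among the ten reference genes. Then she reports the result as the share of cells with the genetic capacity. Whether they are using it is a question for another experiment.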